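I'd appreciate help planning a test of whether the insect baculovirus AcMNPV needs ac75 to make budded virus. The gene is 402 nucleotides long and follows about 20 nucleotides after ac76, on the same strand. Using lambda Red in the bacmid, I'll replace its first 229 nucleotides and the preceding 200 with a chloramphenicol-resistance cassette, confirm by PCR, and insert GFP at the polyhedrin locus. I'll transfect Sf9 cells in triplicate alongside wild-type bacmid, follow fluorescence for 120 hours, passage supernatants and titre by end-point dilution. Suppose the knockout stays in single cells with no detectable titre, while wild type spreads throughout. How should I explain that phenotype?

Let's draw the locus: ac76, a gap of about 20 nucleotides, then ac75. Our deletion extends 200 nucleotides upstream of ac75, so it crosses the gap and removes roughly the last 180 nucleotides of ac76. That gene encodes only about 84 amino acids, so we lose most of it.

Could that matter enough to change our reading? Yes, because Ac76 is a membrane protein that is itself required for budded virus production. Losing it would give single fluorescent cells and no titre even if ac75 were dispensable. Our PCR would simply confirm the intended deletion, and the wild-type control cannot separate the two genes.

We should therefore explain the phenotype as failure of an ac75/ac76 double mutant to produce infectious budded virus. It cannot tell us whether ac75 is needed.

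Let's move the deletion inside ac75, leaving ac76 and its 3′ flank intact, or introduce early stop codons, which would disturb the overlapping transcripts less. We then check ac76 expression and restore ac75 alone, with its promoter, at the polyhedrin locus. If the new knockout fails to spread and that repair rescues it, we can assign the requirement to ac75. If the original bacmid is already made, we can add back ac76 alone, ac75 alone and both.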